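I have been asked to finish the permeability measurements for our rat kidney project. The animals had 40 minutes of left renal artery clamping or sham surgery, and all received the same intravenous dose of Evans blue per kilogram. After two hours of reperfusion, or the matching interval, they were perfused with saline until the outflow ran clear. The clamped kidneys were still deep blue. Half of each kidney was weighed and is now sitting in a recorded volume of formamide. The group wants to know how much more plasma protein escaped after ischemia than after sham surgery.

The main thing is to measure the dye in each extract against a standard curve and express it per gram of kidney. That is the ordinary assay, and it suits these samples.

I would hesitate if I were counting blue tubules in thin paraffin sections by brightfield. There, escaped dye can be invisible even though the organ was dark blue, possibly because the light path is short or because processing removes it, and I would need albumin immunostaining. These halves went straight into formamide, so I will be collecting dye from bulk tissue that was never embedded or sectioned. I can proceed as usual.

1. I will homogenize each half in its formamide and incubate the capped tubes together at 60 °C for 24 hours, handling the solvent in the hood.
2. I will centrifuge until the supernatants are clear, since debris adds apparent absorbance.
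3. I will prepare Evans blue standards in formamide, along with a solvent blank.
4. I will read equal volumes in duplicate at 620 nm and check turbidity at 740 nm. Cloudy samples get another spin, and anything above the top standard gets diluted.
5. I will calculate micrograms of dye per gram as concentration in µg/mL × extract volume in mL × dilution factor / tissue weight in grams.
6. I will compare clamped and sham animals, with one value per rat, and report the difference with its confidence interval.

Swelling adds wet weight, so I will also look at total dye per half kidney. I will check the surgical notes for poor flushing, because blood retained in congested vessels contributes dye too. The result will estimate overall leak without locating it, which is all the group has asked for.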